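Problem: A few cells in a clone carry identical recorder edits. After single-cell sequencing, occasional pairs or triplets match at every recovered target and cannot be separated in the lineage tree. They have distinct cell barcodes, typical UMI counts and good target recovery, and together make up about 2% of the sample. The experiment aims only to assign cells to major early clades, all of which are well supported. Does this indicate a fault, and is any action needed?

No, this doesn't indicate a fault, and no corrective action is needed. A few identical pairs and triplets are expected in recorder data. Editing is random and doesn't mark every division, so sisters or close cousins will match whenever no new edit has arisen at a recovered target since their common ancestor. That becomes more likely late in an experiment, as unedited sites run out.

Your details fit that explanation. Distinct cell barcodes and typical UMI counts are what you would expect from separate, real cells, and good target recovery makes it unlikely that they match simply because the informative sites are missing. At about 2% of the sample, in groups of two or three, they also give no hint of widespread early saturation or silencing, which would tend to leave large blocks of identical cells.

They don't affect your aim either. Major clades are defined by early edits, which these cells carry just as their neighbours do. All you lose is the branching order at a few tips.

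Keep the cells in the dataset and assign them to clades as usual, since removing them as duplicates would slightly distort clade sizes. Show each group as an unresolved set of tips, and don't interpret any order that the software imposes within it. If your tree builder needs unique profiles, collapse each group to one representative and restore the cells before counting. A sentence in the methods saying that about 2% of cells shared a profile and were retained is enough, and you can carry on with the clade analysis.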